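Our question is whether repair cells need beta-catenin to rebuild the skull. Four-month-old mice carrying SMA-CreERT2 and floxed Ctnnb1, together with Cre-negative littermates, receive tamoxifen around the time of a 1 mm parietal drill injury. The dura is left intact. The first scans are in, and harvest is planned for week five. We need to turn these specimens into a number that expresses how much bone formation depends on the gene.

The telling detail is the driver. SMA-CreERT2 reaches the outer periosteum and leading edge but few cells on the dural surface, the largest source of new bone.

To see what follows, write the bone in a control scan as V = B + P + E + D, where B is old bone and the other terms are periosteal, edge and dural growth. In round terms, P, E and D contribute one, three and six tenths of the new bone, N.

If deletion removes a fraction f at the targeted sites, the loss is f(P + E), or about 0.4fN. The scan therefore falls by the fraction 0.4fN/(B + N).

Take f = 0.5 and suppose there is three times as much old bone as new. The scan falls by 5%, which animal variation can easily conceal. Measuring P and E directly recovers the full 50%. That dictates the procedure.

1. Give injured reporter mice the exact deletion tamoxifen regimen and map the label. Commit to new bone area at labeled sites as the primary endpoint.
2. At week five, collect the skulls without stripping either face. Decalcify, cut sagittally through the middle of the hole, and stain with hematoxylin and eosin.
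3. Include 0.5 mm of adjoining bone, widening this for all animals if pilot sections show growth farther out.
4. Find the old cortex by its cement line, staining and collagen orientation, since density separates it poorly from new bone.
5. Outline P above it, E beyond its cut end and D beneath it. Average each across sections within a mouse.
6. Test genotype at each site and estimate f = 1 − (mutant mean/control mean), with a confidence interval. Keep totals and microCT secondary.

Losses should match the label. D serves as an internal comparison and cannot reveal whether dural cells need beta-catenin. The assumed shares rest on limited evidence, so check them in your controls.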